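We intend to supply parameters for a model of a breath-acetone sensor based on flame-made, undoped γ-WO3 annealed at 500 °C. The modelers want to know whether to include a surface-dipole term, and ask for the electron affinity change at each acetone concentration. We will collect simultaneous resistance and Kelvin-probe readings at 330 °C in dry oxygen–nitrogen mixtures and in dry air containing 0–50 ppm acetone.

An affinity change is obtained by subtracting band bending from the work function shift, so the request depends on having a valid band-bending reference. Dry oxygen would ordinarily supply it. On this material, however, resistance and work function are related non-monotonically across 0–20 vol% O2, although the acetone relation is log-linear. A forced oxygen line would hand the modelers a dipole term set by our selection of points.

1. Each film will first be taken through dry 20, 10, 5, 2 and 0% oxygen and back at 330 °C. Both signals must settle before each reading.

2. We will plot ln R against φ using every point. The series will count as a reference only if it is straight and the return path follows the outward one. A non-monotonic series will receive no fit, even over a portion that looks straight.

3. Acetone will be stepped at constant oxygen. Dry synthetic air will define R_air and φ_air, with Δφ = φ − φ_air.

4. Provided the acetone series is log-linear and its shifts greatly exceed probe noise, we will fit ln(R/R_air) = Δφ/(mkT), using kT = 0.052 eV. We expect m somewhat above one, consistent with depletion-controlled transduction.

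5. Only for a film that passes step 2 will we take m_O from the same equation fitted to oxygen and calculate Δφ − m_O kT ln(R/R_air) under acetone. This remainder represents the affinity change if the bulk Fermi position stays fixed.

6. We will not substitute the acetone m into that subtraction. Doing so gives nearly zero by construction, since any affinity or bulk contribution proportional to band bending is already absorbed in the slope.

For films with non-monotonic oxygen data, we will deliver the unfitted oxygen plot and the apparent acetone m, and tell the modelers to treat the dipole term as undetermined by these measurements.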